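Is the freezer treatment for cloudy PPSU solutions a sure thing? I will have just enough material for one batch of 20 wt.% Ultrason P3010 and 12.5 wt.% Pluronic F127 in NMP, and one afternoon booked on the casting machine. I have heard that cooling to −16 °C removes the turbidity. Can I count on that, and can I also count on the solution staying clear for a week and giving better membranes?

Get every heated step finished before the flask goes into the cold, and never warm it above room temperature afterwards. Your grades and concentrations are the ones for which clearing is established, so you can use the method without a pilot batch. Heating is no alternative, since this blend demixes when heated and the cloudy mixture stays two-phase to around 200 °C.

Begin with 5 hours of stirring at 800 rpm and 120 °C, followed by 12 hours of degassing at 60 °C. Let the solution cool, and expect it to look cloudy. Close the flask tightly and put it at about −16 °C. Do not assume that an ordinary refrigerator will do, as milder chilling would need checking. Overnight is a sensible first attempt, but it is not a guaranteed time, so leave room in your schedule to chill for longer if haze remains.

Next, let the closed flask drift back to 20–25 °C. Opening it cold would let water condense inside. When you have confirmed that it is clear, cast at room temperature, without using heat to loosen it or drive out bubbles.

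You cannot count on a week of clarity. Chilling possibly produces a metastable solution that is merely slow to separate again. Near 10 wt.% additive, another possibility is that haze left from hot mixing slowly redissolves into a stable solution. If storage becomes necessary, keep one small sealed sample on the bench, chill and return a second, and track the turbidity of both over several days.

As for better membranes, chilling is not known to improve them. What it gives you is a solution you can cast.

Commit your batch, work backwards from the booking with a spare day or two for chilling, and cast as soon as it is clear and at room temperature.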